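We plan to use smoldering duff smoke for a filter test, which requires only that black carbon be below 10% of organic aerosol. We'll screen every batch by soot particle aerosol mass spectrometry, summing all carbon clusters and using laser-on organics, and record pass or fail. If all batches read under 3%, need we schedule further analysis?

Variation between burns would be the usual worry, but you are screening each one.

You are, though, hitting delicate material with enough energy to create more of what you're counting. RNA sequencing libraries can similarly acquire false tags, possibly because the copying enzyme treats its own primer as sample. In smoldering smoke the laser probably chars organics, inflating black carbon roughly tenfold through C₅⁺ and larger ions. That is why anyone needing the actual ratio should stop at C₄⁺.

To mislead you, however, the error would have to carry a batch across your limit in the passing direction. Extra clusters only raise apparent black carbon, so removing them would leave a pass standing. Keep your usual sum, record the passes, and schedule nothing further.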